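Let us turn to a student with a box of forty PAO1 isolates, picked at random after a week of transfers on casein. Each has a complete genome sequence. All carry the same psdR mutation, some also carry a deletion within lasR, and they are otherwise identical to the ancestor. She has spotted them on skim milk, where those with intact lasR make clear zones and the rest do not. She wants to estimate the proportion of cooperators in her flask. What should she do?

Most of you would count the isolates with halos and divide by forty. For this box, you would be right.

Think about what could make that answer wrong. A halo mostly shows the endoprotease LasB, whereas living on casein also takes a secreted aminopeptidase that needs both LasR and RpoS. When rpoS mutants evolve, they keep their halos while letting other cells supply the second enzyme, and we mistake them for cooperators. But she has the genome of every isolate she is counting. Only psdR and lasR have changed, so none of her halo formers is such a mutant, and she has no reason to screen for one.

Here, then, is the procedure. First, she spots fresh colonies on quarter-strength LB agar with four percent skim milk, spacing them so that the zones cannot merge. Wild-type and lasR controls go on each plate.

Second, she incubates for eighteen hours at thirty-seven degrees and scores each spot against those controls. If her existing plates were prepared this way, she can use those scores.

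Third, she divides the positives by forty and gives a binomial confidence interval. With a sample this small, the margin can be around fifteen percentage points either way, and rare types in the flask may have gone unsampled.

Finally, if she wants to demonstrate that the negatives actually cheat, she grows representatives on casein for twenty-four hours, both alone and as a marked minority at one to ninety-nine with a cooperator. Any of her halo formers will serve, since they share the psdR background. Each growth rate is the natural log of final over initial viable count, divided by time. A cheater does poorly alone but has the higher rate in the mixture.

The cooperator frequency she reports is simply the fraction that cleared the milk.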